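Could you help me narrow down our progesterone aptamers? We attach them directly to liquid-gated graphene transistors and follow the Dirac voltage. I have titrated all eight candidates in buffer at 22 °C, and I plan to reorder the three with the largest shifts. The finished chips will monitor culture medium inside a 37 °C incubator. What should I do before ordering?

Retest all eight in medium at 37 °C and several surrounding temperatures. Progesterone is uncharged, so graphene mainly senses the DNA backbone moving upon binding. Warming alters the unbound fold, which could silence your favorites, flip their shifts or reveal a rejected candidate, even with binding intact. Rezeroing cannot correct that. Reversal is not established on graphene, so check with triplicate titrations and a nonbinding strand. Order those with reproducible dose responses around 37 °C, whichever way they shift, and take both the sign and the calibration curve from that temperature.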